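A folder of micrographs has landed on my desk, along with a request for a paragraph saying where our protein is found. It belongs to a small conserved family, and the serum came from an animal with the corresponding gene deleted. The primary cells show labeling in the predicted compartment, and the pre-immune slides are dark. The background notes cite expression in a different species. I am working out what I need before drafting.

I should measure the target and all its paralogs in these very cells before naming the stained protein. Expression may differ between species, and if the target is scarce here, a plentiful paralog in the same compartment could explain every image. The immunized animal's own paralogs do not guarantee tolerance, and dark pre-immune slides say nothing about antibodies induced later.

My first blots will carry 25 µg of our lysate, a target-rich tissue and purified standards, initially 2–8 ng. Using tissue that expresses both proteins, I will check which band goes with target deletion and which instead fades with one paralog copy and goes with none.

I do not know how well blots predict staining, so I also need wild-type, target-null and paralog-null cells processed together. If someone has already shown that the staining vanishes in matched target knockouts, my worry is answered. If it tracks the paralog, I will try adsorption and retest. If I cannot detect the target, I will change cells. Until then, my paragraph can claim only labeling of the compartment.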